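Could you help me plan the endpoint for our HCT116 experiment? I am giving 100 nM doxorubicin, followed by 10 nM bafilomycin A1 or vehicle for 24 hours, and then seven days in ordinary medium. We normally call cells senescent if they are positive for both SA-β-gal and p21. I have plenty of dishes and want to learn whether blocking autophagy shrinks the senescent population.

Drop the SA-β-gal requirement. Bafilomycin can almost erase this lysosomal stain for a week after removal while other senescence features persist, so your double-positive rule could report a false loss.

1. Count both arms and untreated controls before the pulse, at washout and on day seven.
2. Run at least 10,000 ethanol-fixed cells stained with propidium iodide and RNase, keeping giant singlets. Locate 2C with untreated cells and hold the gates constant.
3. Report the fraction above 4C and that fraction times the dish count, because slower diploid regrowth can inflate percentages.
4. In parallel wells, score large, p21-positive cells that incorporate no EdU over 24 hours. The untreated 95th percentiles are reasonable size and p21 cutoffs.
5. Measure death and per-cell secretion of IL-8 and VEGF.

The evidence is largely confined to one line and dose, so check your score against SA-β-gal in the doxorubicin-only arm. Agreement there, with only the stain disappearing after bafilomycin, points to interference. Keep some dishes for regrowth, since polyploid cells sometimes produce progeny.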